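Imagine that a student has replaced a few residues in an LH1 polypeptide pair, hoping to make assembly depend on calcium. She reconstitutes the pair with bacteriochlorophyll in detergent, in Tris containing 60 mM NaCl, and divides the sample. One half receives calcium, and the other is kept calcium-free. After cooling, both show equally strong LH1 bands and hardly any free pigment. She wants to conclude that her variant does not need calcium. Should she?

Yes, she should. You would question this buffer if her calcium-free cuvette had shown no complex, because ionic strength of around 0.06 M can suppress a marginal construct and make calcium seem indispensable. Then you would repeat near 0.02 M. But look at what she has: nearly all the pigment assembled without calcium. The salt plainly has not concealed that ability. She can make the ordinary comparison of complex with free pigment and report that calcium is unnecessary for assembly and gives no extra yield in this buffer.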